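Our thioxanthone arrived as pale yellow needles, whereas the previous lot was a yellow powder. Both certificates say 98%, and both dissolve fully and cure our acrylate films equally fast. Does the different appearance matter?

No, it almost certainly doesn't matter, and I'd use the new lot at the same loading. Thioxanthone commonly crystallizes as pale yellow needles, while rapid precipitation or milling gives a powder. The shade varies with particle size and traces of colored impurities, well within what a 98% grade allows. Once it dissolves, the original crystal form has no effect, and your matching cure speeds are the most relevant evidence that the lots are equivalent.

You may notice a few small differences in handling:

1. Needles can dissolve more slowly because they have less surface area. Allow extra stirring time or crush them gently before weighing, especially for viscous resins. If your recipe includes a solvent, dissolve the thioxanthone in that first.

2. They pack differently, so the usual mass may look like more or less material. Go by the balance, and use a glass or metal weighing boat if they cling to plastic.

3. A few undissolved needles are easy to miss in an amber bottle. When you first make a larger batch, check a drop from the bottom on a glass slide.

Further testing is only worthwhile if you have a tight color specification or need to qualify each lot formally. In that case, compare UV-visible spectra at the same concentration in the same solvent. The band near 380 nm should match in shape and agree in absorbance within a few percent. For color, compare cured films of equal thickness against white paper.

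Otherwise, record the lot number and appearance, store the bottle tightly closed in the dark, and carry on. Keep a gram of the old lot if you have it, since a side by side cure is the quickest way to rule out the initiator if a batch ever misbehaves.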